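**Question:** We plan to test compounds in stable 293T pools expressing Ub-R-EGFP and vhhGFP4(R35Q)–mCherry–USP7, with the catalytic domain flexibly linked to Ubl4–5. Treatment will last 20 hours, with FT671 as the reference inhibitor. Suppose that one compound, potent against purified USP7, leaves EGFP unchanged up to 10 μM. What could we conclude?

**Best answer:** First ask whether the signal could come from mere sticking, since an attached reagent can produce a reading without doing its specific job. Cultured mast cells, for example, bind antibodies regardless of specificity and get counted as other blood lineages.

In your kind of assay, that trouble requires a very tight tether. Recruited by unmodified vhhGFP4, even dead USP7 stabilizes the reporter almost fully, so a flat curve would tell you little.

Your nanobody, however, carries R35Q. With this USP7 construct in these cells, its weaker binding still recruits the enzyme but leaves rescue dependent on catalysis.

Read the curve normally, alongside your reference. The compound would be giving no detectable inhibition of this construct in cells at those doses. That is compatible with your biochemistry, because cellular potency can be hundreds of times weaker. Report a cellular IC50 above 10 μM.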